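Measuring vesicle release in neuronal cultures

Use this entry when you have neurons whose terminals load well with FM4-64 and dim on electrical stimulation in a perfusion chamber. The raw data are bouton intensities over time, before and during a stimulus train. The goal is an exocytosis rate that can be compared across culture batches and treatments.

1. Wash with about 1 mM Advasep-7 or Captisol. These cyclodextrins scavenge surface dye.
2. **Perfuse scavenger throughout baseline and all stimulation.** Saline alone can let slowly departing FM4-64 return inside retrieved vesicles, making exocytosis appear too slow. Include glutamate receptor blockers to suppress network activity.
3. Validate against FM2-10 plus scavenger, because published experience is mixed. This dye leaves membranes more readily, so faster destaining means clearance needs improving.
4. Image several minutes at rest. Discard runs losing over about 1.5% per minute, since drift contaminates the rate.
5. End with 20 Hz for 100 seconds, subtract the residue, and normalize to baseline. This isolates releasable dye.
6. Divide each window's loss rate by its initial fluorescence, using about 20 seconds at 20 Hz or 90 seconds at 1 Hz. A single exponential is valid only when this ratio stays constant.
7. Keep results obtained with and without scavenger separate, because dye loss per fusion can differ. Reconsider this protocol if you study dye retention during brief fusion, which scavenger may hide.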